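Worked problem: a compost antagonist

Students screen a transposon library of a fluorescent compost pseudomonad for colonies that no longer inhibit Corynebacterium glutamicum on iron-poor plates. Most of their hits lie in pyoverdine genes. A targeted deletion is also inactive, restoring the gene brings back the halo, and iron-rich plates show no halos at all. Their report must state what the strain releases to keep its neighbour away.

The tempting answer is pyoverdine, yet every observation would be the same if a second substance needed the pyoverdine pathway in order to be made. The mutations break that pathway and iron represses it. For now, the students can write only that an unidentified inhibitor requires the gene and iron limitation.

Their priority is to see what pyoverdine does by itself. They should load filtered culture fluid onto C18, rinse with water, elute with 70% acetonitrile and dry off the solvent. After HPLC has confirmed purity, they should test a dilution series bracketing the strain's own production, keeping the indicator and agar unchanged. Iron-saturated pigment and a solvent blank belong alongside it. A trace of inhibition cannot explain a large halo.

Next they should try to separate pigment from antagonism. Hits outside the biosynthetic genes deserve attention, since an inactive mutant with plenty of pyoverdine suggests that the pigment is not enough. The same goes for a medium that yields pigment without activity, so they should measure both in low-iron glucose minimal and casamino acids cultures. All extracts go on one assay agar, as the indicator's susceptibility can vary with medium.

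They should then fractionate parent and deletion mutant side by side, using the medium that supports activity. Cells and supernatant are extracted with ethyl acetate, and the water layer is kept because pyoverdine remains there. The reversed-phase HPLC gradient must reach 100% acetonitrile and stay there, or late compounds may be missed. Every fraction is assayed. Finally, deleting other candidates, such as lipopeptide genes, can point to multiple contributors if a reduced halo remains.

Pyoverdine can be named when natural amounts reproduce the halo and activity follows it through purification. Inactivation by iron loading then supports iron withholding. That outcome is quite plausible. The alternative is sparsely documented, and shared machinery remains only a proposed explanation for it.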